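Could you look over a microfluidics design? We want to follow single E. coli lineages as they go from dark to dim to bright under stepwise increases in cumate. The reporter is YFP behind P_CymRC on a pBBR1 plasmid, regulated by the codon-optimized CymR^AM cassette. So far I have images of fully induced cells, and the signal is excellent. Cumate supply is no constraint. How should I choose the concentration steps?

First change the repressor, restoring both Ser110 and Ala171 while keeping P_CymRC and the rest of the codon-optimized cassette. The S110G and A171V substitutions in CymR^AM raise uninduced expression on pBBR1, even in E. coli, and compress the response into lower doses. Finer concentration steps cannot remove the YFP that cells make before induction.

Before loading a chip, grow the revertant alongside your present circuit and the canonical cumate circuit, all on the same backbone. Test solvent alone and a few micromolar to about 200 µM cumate, going higher if output still rises. Divide blank-subtracted fluorescence by blank-subtracted OD600, and assess baseline, maximum and graded range separately. Expect the revertant to be tightest, although copy number or repressor abundance could change the order.

Dark cells can still contain protein, so check the off state by western blot. Follow with an enzyme reporter in a strain lacking that activity, comparing uninduced product with an enzyme-free control. Then spread your steps across the rising part of the curve and confirm them on the chip.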